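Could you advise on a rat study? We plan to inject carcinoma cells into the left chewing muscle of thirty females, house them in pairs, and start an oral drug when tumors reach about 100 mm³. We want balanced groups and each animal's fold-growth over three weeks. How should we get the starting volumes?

Your tumors will be buried, so any outside measurement covers more than its target. A total like that exaggerates the component it is named for, especially a minor one. In HIV drug testing, total viral structural protein in culture fluid can rise while particle release collapses, probably because the assay also counts unassembled protein.

Calipers would likewise count your rats' muscle as tumor. I suspect you would treat some nearly tumor-free animals and understate fold-growth, though the size of the error in rats needs checking.

In the mouse cheek, a caliper reading near 100 mm³ can mean almost no tumor, even when duplicated and blinded. So image before allocation, for example by automated left-right comparison of CT scans. Measure a few uninjected rats blind by both methods to find each detection floor, enroll above the imaging floor, and take ratios only between scans. If you can't image, randomize on a fixed day after injection, compare later absolute volumes, and drop fold-growth.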